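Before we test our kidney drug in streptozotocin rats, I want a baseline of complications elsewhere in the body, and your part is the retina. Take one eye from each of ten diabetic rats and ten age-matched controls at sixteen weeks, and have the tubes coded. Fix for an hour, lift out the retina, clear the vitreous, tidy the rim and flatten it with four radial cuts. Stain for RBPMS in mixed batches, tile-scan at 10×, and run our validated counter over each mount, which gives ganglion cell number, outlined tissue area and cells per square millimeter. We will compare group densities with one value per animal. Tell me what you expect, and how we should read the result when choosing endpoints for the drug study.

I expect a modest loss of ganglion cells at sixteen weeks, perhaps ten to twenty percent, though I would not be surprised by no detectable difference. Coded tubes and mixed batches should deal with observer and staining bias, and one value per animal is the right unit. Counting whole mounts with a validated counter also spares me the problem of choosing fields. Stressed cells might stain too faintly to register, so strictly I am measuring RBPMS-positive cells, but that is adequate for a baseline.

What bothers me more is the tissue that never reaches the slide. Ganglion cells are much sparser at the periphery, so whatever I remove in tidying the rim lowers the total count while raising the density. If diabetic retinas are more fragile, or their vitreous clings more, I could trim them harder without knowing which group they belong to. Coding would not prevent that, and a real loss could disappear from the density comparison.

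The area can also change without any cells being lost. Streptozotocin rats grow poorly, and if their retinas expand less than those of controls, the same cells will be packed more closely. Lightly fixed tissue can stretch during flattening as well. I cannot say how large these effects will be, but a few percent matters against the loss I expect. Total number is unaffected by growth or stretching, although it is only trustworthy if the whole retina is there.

Can I count on having the whole retina in both groups? A thin strip lost with the vitreous may leave a rim that looks complete, and discarding damaged mounts could remove the sickest animals. If diabetic mounts lose more edge, totals would exaggerate cell loss while whole-mount density hid it. I need to compare tissue that every animal still has.

I will locate the optic disc in each scan and, before decoding, find the largest radius around it that is preserved in all twenty mounts. Cells inside that radius divided by the tissue area there, excluding the cuts, will be my one value per animal. I will report whole-mount area and density alongside. Since this does not correct for growth, I will also measure each eye's diameter before dissection.

A clear deficit in the shared region would support this endpoint for the drug study. Equal or higher whole-mount density would not show that the retina was spared, and the excluded periphery would remain untested.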